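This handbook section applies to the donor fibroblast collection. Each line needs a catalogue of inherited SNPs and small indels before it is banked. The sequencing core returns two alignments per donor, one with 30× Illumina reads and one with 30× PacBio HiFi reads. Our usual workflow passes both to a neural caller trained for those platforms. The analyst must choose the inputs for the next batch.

A hasty decision to drop the long reads would waste accurate evidence.

1. Check read type and depth, because shallow, noisy R9.4.1 Nanopore data can triple the error of adequate Illumina calls, especially harming indels, despite matched training. Our long reads are deep HiFi, so that cause is absent.
2. Call both inputs together as usual, since Illumina tends to improve HiFi indels.
3. Run the routine held-out truth control, because outcomes vary between labs. Confirm that joint error, 1 − F1, is below that of the better single platform.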